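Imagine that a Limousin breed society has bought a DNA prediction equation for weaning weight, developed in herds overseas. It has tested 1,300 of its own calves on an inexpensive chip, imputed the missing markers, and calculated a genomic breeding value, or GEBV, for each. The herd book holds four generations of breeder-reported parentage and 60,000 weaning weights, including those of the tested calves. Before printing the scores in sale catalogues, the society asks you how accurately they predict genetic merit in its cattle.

What you want is the genetic correlation between score and weight, and bivariate REML will give it to you. Now, you may reason that a sum of marker effects is entirely genetic, and set its residual variance to zero. But your model recognises variation as genetic by whether it follows the herd book. Wrongly imputed alleles and misrecorded sires break that pattern, and the score's estimated heritability can fall as low as 0.4.

Force independent noise into the genetic variance, and you multiply the correlation by roughly the square root of that heritability. At one half, you lose about 30%. Ignore a positive residual covariance, which wrong parents can create, and you push it upward instead. These expectations come from theory, so check them by running the constrained model alongside the free one.

First, remove any training animals' records, keeping the ungenotyped relatives and all four generations.

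Second, fit the score alone as mean + animal + residual. If its heritability is clearly below one, investigate parentage, sample identity and imputation.

Third, fit it jointly with weight = fixed effects + animal + residual. Genetic effects have covariance G ⊗ A, with A from the pedigree and G unstructured. Where the data allow, give weight maternal genetic and maternal permanent environmental effects. G then becomes 3 × 3, including direct–maternal and score–maternal covariances.

Fourth, and this matters most, estimate both residual variances and, because calves have both observations, their covariance. Start from the single-trait variances and small covariances, with at least 5% of the score's variance in its residual. Require only positive definite matrices. Should that residual converge to zero, you may fix it near zero and drop the residual covariance.

Finally, calculate cov(a,g)/√[var(a) × var(g)], with a and g the direct additive effects for weight and score. Give the society that accuracy, the score's heritability and both standard errors.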